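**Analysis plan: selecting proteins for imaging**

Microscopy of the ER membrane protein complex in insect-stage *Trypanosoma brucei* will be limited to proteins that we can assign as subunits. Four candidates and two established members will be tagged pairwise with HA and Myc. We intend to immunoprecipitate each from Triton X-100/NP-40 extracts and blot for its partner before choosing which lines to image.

Selection will not depend on reciprocal recovery, since authentic subunits of this complex frequently pass in one direction and fail in the other. Given the mixed results across laboratories, we will check our established pair first.

Native gels, which preserve assemblies, will lead the analysis, with bands found in untagged controls discounted. Any absent candidate band will trigger a downward detergent titration before retagging or exclusion. We will image candidates showing repeatable co-migration with the complex and specific co-precipitation in at least one orientation.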